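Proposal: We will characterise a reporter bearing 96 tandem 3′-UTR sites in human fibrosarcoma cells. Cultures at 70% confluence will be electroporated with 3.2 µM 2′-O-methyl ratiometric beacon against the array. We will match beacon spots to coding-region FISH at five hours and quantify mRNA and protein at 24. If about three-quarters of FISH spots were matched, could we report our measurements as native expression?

Review: Both counting methods would examine cells that already contain the probe. When a reagent acts on a living target, two methods can agree perfectly well about an altered state. Yeast prion work offers a warning: a tagged protein fragment used to trace aggregates can erase a mutation's effect on their size, which comes to light only in strains lacking the tracer.

Here the beacon is the tracer, and FISH would count any extra transcripts along with the rest. Three-quarters agreement would show good detection, about as good as two FISH colours achieve. Your 24-hour values would nevertheless be inflated, probably through transcript stabilisation. Whether five-hour counts are affected is unknown.

These beacons increase mRNA and protein in this line at 1.6–4.8 µM, yet reach full detection performance by 0.4 µM. Please use the FISH comparison only to find the lowest plateau dose, starting around 0.4–0.8 µM. Add a distinct experiment comparing that dose with electroporation alone, using RT-qPCR and flow cytometry at five and 24 hours. Call the expression native only if those values agree.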